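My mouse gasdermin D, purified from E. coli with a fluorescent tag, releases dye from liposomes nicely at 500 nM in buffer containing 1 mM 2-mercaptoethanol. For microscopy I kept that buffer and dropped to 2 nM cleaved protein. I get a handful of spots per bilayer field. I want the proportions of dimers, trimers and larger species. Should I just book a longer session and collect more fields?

Change the buffer before booking more time. Leakage at 500 nM does not validate it for 2 nM, where 1 mM mercaptoethanol, like DTT or TCEP, can markedly reduce stable binding. Extra fields cannot recover protein that washed off.

Switch to neutral HEPES saline alone. For both gasdermin and caspase, divide the stock's reductant concentration by its dilution factor, and desalt if needed. No lower dose is known to be safe.

Give 2 nM cleaved protein one hour with phosphatidylcholine liposomes carrying 1 mol% PI(4,5)P2, then make bilayers. Prepare an uncleaved control and an old-buffer sample too. Compare dilution-corrected spot densities first, because the effect is inconsistent among labs and needs confirming in yours. Afterward, obtain your proportions from Gaussians at integer multiples of monomer brightness, allowing for dark tags.

The cysteines you meant to protect may also be S-acylated already. Block with N-ethylmaleimide, treat with hydroxylamine, capture the freed thiols and blot, using C192A and a sample without hydroxylamine as controls.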